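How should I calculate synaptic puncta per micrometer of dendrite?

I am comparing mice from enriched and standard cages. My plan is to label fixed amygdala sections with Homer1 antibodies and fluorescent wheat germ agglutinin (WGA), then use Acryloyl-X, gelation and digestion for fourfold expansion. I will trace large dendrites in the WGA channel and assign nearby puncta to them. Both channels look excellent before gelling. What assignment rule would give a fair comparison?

Any rule depends on having traceable dendrites, so fix the WGA preparation first. Your antibodies should anchor adequately, but WGA offers few lysines for Acryloyl-X to react with. You could end up with clear puncta beside vanished outlines, which would corrupt both assignments and lengths, however good things look now.

Switch to biotinylated WGA, trying 5–20 µg/mL overnight. Wash, then give the sections acrylamide-modified streptavidin overnight, starting at 10–20 µg/mL. Do this before gelling, with no free biotin around, so that the streptavidin locks the pattern into the polymer. Wash, anchor your antibodies and tissue with Acryloyl-X, gel and digest. Rinse out the protease, add roughly 1 µM biotin-coupled fluorophore overnight, wash and expand.

Not every lab sees the same benefit, so try spare sections first, including one with your current stain and one without WGA to expose background binding.

Then trace major dendrites blind to housing, apply one distance cutoff in tissue units, and divide assigned puncta by length corrected for each gel's expansion. Restrict counts to well-labeled depths.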